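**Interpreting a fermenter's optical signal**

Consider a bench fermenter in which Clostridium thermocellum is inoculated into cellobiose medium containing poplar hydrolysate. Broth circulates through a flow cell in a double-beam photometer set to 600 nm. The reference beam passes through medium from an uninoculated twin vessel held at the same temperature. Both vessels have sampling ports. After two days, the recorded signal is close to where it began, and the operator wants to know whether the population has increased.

Most people would take the steady signal as steady biomass, trusting the twin vessel to cancel the color. To test that reasoning, let T be cell turbidity, C the culture liquid's absorbance, and R the reference absorbance. In the linear range, the signal is

S = T + C − R, so ΔS = ΔT + (ΔC − ΔR).

Thus ΔS measures growth only if both liquids change color equally. However, wild-type and tolerant C. thermocellum can lighten poplar hydrolysate, making the bracket negative. It can cancel a modest ΔT or even pull S below zero.

Recovering T requires measuring C itself. Withdraw broth and read it against water to obtain T + C. Centrifuge it and promptly read the clear supernatant, keeping dilution and path length unchanged, to obtain C. Then

T = broth OD − supernatant OD.

Repeat over time, ideally from inoculation. A rise exceeding replicate noise indicates growth.

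This derivation assumes that only cells pellet, so spin reference medium too to check for precipitates. The correction rests on optical reasoning with little direct testing, so compare it with washed-pellet protein before declaring no growth.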